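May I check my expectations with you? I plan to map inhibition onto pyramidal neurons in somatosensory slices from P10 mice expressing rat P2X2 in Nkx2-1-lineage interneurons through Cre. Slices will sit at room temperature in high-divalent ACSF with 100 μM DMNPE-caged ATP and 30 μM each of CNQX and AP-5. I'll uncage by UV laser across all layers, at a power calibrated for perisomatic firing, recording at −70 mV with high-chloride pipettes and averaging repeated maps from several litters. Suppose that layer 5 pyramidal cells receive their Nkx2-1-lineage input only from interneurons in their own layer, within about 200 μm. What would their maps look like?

P2X2 photostimulation is cleanest in animals such as flies, which lack native P2X receptors. It relies on ATP exciting only engineered cells, whereas mouse cortex has its own purinergic receptors.

To distort these maps, native receptors would have to produce flash-locked currents resembling IPSCs or make untargeted interneurons fire. High chloride makes both GABAergic and P2X currents inward, so polarity cannot separate them. However, native fast ATP responses in cortical neurons are generally small compared with those from overexpressed P2X2, and brief, local release calibrated for perisomatic firing should rarely bring other cells to threshold. P2Y and adenosine effects are slower and mainly modulatory, while glutamate blockade and high divalents suppress indirect recruitment. Cre-negative slices and gabazine would confirm this.

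Excitation of distant dendrites or axons could also displace apparent sources, but the power calibration should limit this to modest blurring.

The maps should therefore show a compact patch of inward GABAergic currents in layer 5, extending about 200 μm from the recorded soma, plus a rough 50–100 μm of blur. The edge may spill into adjacent layer 4 or 6 for cells near a border, while more distant sites should stay at background.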